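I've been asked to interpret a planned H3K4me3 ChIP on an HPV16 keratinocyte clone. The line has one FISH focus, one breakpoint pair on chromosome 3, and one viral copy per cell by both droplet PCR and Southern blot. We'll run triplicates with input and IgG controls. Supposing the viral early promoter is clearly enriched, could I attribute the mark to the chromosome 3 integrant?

I'd be giving one address to reads that could come from any viral copy. That goes wrong when there are copies beyond those mapped. In multicopy lines, a virus-only tandem array can hide behind one focus and one breakpoint pair, probably because its two host junctions are seldom sampled, and its chromatin gets averaged in. Those lines need fiber-FISH and a single-cutter blot to divide up the copies.

But a second array needs spare copies, and this clone has none. Two independent methods put the total at one, and the mapped integrant accounts for it. I'll calculate enrichment over input as usual and, if it holds across the triplicates, assign the mark to chromosome 3.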